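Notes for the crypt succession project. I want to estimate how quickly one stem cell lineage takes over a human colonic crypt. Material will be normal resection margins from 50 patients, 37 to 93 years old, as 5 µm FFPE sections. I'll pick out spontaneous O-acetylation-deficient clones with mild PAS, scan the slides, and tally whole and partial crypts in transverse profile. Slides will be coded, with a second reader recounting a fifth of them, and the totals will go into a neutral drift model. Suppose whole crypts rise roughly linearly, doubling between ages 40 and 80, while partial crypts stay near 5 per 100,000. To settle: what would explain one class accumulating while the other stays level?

Doubling between 40 and 80 puts the line roughly through the origin, so whole crypts would be appearing at a steady rate from early life. Could the label itself produce this pattern? A survival advantage or handicap would change what fraction of clones win, but winners would still accumulate and partials would still be transient. A scoring artefact would have to grow with age in just one class, which is unlikely on coded slides stained alike. Neither changes the explanation.

Partial crypts are contests in progress. In a heterozygous patient, one stem cell loses its remaining active allele, and its descendants either disappear or displace their neighbours. New partials arise about as fast as old ones resolve, holding them near 5 per 100,000. Whole crypts have no unlabelled stem cells left to reverse the takeover, so they persist and add up.

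A constant mutation rate with continuous stem cell replacement therefore explains both. I'll fit the slope and plateau together in the drift model to estimate takeover time.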